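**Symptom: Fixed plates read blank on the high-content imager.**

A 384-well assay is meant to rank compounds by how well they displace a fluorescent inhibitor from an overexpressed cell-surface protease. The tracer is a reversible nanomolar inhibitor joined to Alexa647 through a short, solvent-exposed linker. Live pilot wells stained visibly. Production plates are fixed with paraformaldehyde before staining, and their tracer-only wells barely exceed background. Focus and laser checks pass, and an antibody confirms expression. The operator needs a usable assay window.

**Likely cause.** The dye may have weakened the tracer. It is about as large as the inhibitor and acts as part of the ligand, so changing dyes can shift potency a hundredfold even on an exposed linker. A weak conjugate can stain live overexpressing cells and still fail on fixed ones, for reasons that remain unproven. Longer exposures cannot recover tracer that is no longer bound.

**Remedy.**

1. Remake the tracer with a sulfonated rhodamine, preferably Alexa488. This is the main change, and better binding is worth some extra autofluorescence. Alexa568 is a second choice, though it may stick to other proteins more.

2. Measure both tracers and the parent inhibitor in the same activity assay, since values from different methods may disagree. Include probe-only wells, because the dye can contaminate a fluorescent readout.

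3. Confirm binding independently, for example by looking for slower diffusion in fluorescence correlation spectroscopy after adding enzyme.

4. Estimate occupancy as c/(c + Kd), where c is free tracer concentration. At 100 nM, a hypothetical Kd of 5 nM gives 95%, while 500 nM gives 17% before any washing. IC50 only approximates Kd.

5. Test on plates fixed exactly as in production. Begin with 100 to 300 nM for 15 minutes at room temperature, then titrate. Use the lowest concentration with good contrast, because excess tracer hides weak competitors.

6. Run unfixed wells alongside. If only those stain, try doing the competition and labeling before fixation.

7. Verify that signal disappears after preincubation with about 2 µM unlabeled inhibitor, and with knockout cells or an active-site mutant.

**Limits.** The dye preference rests on narrow experience with BACE1, and some rhodamines also damage binding. Let steps 2 and 5 decide for your protease. Alexa647 antibodies in the same assay need no replacement.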